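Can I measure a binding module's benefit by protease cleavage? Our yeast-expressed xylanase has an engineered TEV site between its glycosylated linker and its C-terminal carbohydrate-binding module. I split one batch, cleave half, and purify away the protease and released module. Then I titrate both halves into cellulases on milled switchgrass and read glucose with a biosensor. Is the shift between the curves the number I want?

A glycosylated linker left on an enzyme can make it less effective on biomass than the catalytic core alone, however the module was removed. Your shift could therefore overstate the benefit.

Prepare a linker-free core in the same yeast, ending several residues after its final helix, since a flush cut may weaken the fold. Compare molar doses at matched glucose release. Core divided by uncleaved gives the combined value of module and linker, while cleaved divided by core gives the leftover linker's effect. Not every lab sees a penalty, so check whether yours is above one.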